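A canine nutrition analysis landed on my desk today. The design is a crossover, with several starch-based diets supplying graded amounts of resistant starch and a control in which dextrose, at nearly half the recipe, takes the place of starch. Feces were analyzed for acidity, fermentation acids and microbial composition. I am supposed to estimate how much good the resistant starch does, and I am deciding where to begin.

Were the dogs well on that control? That sugar load can cause diarrhea, probably osmotic, which raises fecal pH, lowers fermentation acids and rearranges the microbiota. Any starch diet would then look beneficial. Findings differ among laboratories, so I must check our own stool scores, dry matter, intakes and weights before anything else. Correcting for fecal water cannot repair a sick control. If I find diarrhea, I will disclose it and estimate the effect among tolerated diets alone, remembering that even severalfold differences at low resistant starch levels may change little.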